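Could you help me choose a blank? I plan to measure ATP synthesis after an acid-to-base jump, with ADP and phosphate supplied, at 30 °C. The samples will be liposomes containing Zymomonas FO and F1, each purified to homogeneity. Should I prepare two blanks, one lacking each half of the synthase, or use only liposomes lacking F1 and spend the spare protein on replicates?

Whenever a blank is made by disabling something, I ask what else went with it, since the subtraction assigns every loss to the intended target. A mutation meant to stop the kinase BRAF pairing up, for example, also weakens its binding of some drugs, making pairing look too important to their effects. In starved Zymomonas cells, deleting F1 can also impair ATP production by other routes, which inflates the synthase's apparent share. Whole-cell work therefore needs both deletions and a glucose pulse.

For that to happen, there must be another route to lose. Your liposomes contain no glycolytic enzymes or other source of ATP, so omitting F1 removes only the synthesis that you want to measure. Take the second option. Give both preparations the same jump, subtract the blank lacking F1, and put the remaining protein into replicates.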